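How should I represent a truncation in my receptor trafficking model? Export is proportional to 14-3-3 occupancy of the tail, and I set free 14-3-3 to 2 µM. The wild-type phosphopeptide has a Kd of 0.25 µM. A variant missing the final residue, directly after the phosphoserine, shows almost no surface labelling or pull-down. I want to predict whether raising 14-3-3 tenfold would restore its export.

The usual shortcut is to give the variant an enormous Kd, but that blames affinity for a defect that probably includes poor phosphorylation. Your rescue prediction depends on separating them.

Write occupancy = f × P/(Kd + P), where f is the phosphorylated fraction and P is free 14-3-3. Scale the parent's Kd by 3 to 25, giving about 0.75 to 6 µM. Some functional native tails bind more weakly than that.

At 2 µM, the binding term is already about 0.25 to 0.73. At 20 µM it becomes 0.77 to 0.96. With f fixed, you gain at most about threefold, and occupancy can never exceed f. Poor phosphorylation would therefore cap the rescue.

Measure f on phosphate-affinity gels with phosphatase-treated and serine-to-alanine controls. Do so at both 14-3-3 levels, since binding may protect the phosphate. The Kd multiplier is only a guess drawn from a couple of tails, so replace it by titrating the synthetic variant phosphopeptide with 1 nM to 100 µM protein.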